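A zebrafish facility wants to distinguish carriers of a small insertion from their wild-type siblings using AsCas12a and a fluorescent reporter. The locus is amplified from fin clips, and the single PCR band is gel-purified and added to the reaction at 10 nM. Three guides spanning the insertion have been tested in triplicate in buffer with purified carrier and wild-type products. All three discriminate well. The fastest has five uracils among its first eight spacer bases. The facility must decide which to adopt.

Curves of this kind arise when Cas12a binds its target, becomes activated and cuts reporter molecules, so that fluorescence climbs to a plateau. The time taken reflects both target recognition and reporter cleavage.

When the target lies among abundant unrelated double-stranded DNA, recognition is delayed at sites carrying a PAM and a matching seed. Guides then suffer unequally, even with equal numbers of such sites. Purine-rich, low-GC seeds tend to be slowed least and uracil-rich seeds most, so a ranking obtained in buffer can mislead.

Here, however, the input is a gel-purified amplicon. Almost no genomic DNA reaches the reaction, and the buffer measurements already represent working conditions. The five uracils give no reason to overrule them.

The usual selection therefore applies. Subtract the no-target control from each curve, find the time to half of plateau fluorescence, and average the replicates. Adopt the fastest guide, since it also separates the genotypes. Set a reading time at which carrier and wild-type signals are well apart, and include both controls on every plate.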